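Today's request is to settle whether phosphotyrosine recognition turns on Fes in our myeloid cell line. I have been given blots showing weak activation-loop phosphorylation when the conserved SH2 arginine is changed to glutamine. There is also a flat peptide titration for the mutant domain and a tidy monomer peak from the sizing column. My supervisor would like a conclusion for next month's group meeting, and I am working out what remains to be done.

Two explanations fit these blots. Fes may need a ligand, or glutamine may have unsettled the SH2 surface that holds the kinase active. A folded monomer is compatible with both. Such a surface change is known only for methionine at this position, so I must look for myself.

The deciding comparison has to omit peptide, because then no difference can be blamed on occupancy. I need ¹⁵N-labelled normal and glutamine domains, dialysed together and run at equal concentration and temperature. I will overlay their assigned ¹H-¹⁵N HSQC spectra and score every amide as √[ΔδH² + (0.14 × ΔδN)²]. Good dispersion alone would just confirm folding again. Anything missing, or about two standard deviations above the low-scoring bulk, gets coloured on the active Fes structure.

Colour around the pocket alone would favour the ligand explanation. Colour across the interdomain contact would mean that interface damage might account for none, some or all of the activity loss. I would then tell the group that the question remains open and put other pocket substitutions through the same comparison.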